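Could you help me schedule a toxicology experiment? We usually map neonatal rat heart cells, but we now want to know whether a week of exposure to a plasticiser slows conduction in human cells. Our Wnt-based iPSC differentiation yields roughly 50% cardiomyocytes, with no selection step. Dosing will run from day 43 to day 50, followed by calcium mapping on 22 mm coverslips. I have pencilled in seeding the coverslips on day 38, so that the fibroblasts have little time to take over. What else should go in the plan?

Move the coverslip seeding from day 38 to day 15, and leave the cells there until day 50. Any day from 12 to 18 is suitable once they beat together. Beyond roughly day 20, myocytes lifted from mixed cultures tend to regroup as weakly linked clumps. Your vehicle sheets could then show slowing, dropped beats and broken waves, which could either hide toxicity or be mistaken for it. That risk outweighs the benefit of holding back the fibroblasts.

For the transfer, digest gently with TrypLE for about 5 minutes at 37°C. Plate onto Matrigel in RPMI/B27 containing 10 µM Y-27632. Conduction takes about a week to return, so always allow 10 days or more before mapping. Seed vehicle and dose groups on the same differentiation day, and save some wells that are never dissociated as day 50 references.

On recording day, qualify the vehicle sheets before interpreting any dose. They should follow every stimulus with an intact wavefront at both 60 and 100 bpm. From the faster recording, choose two regions of equal size, separated by at least 10 mm in the direction of travel, and correlate their calcium traces after lining up the first peaks. Aim for 0.8 to 1.0, adjusting the cutoff with your references, since noisy traces score lower too. Check velocity and the fastest captured rate against those references. Finally, plot amplitude pixel by pixel and confirm that active areas form a branching network without isolated patches.

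This timing rests on work in few lines, so run a pilot before dosing. Seed on days 14, 18 and 24 and map all three at one age. If you switch to purified or commercial myocytes, the deadline may not apply, as these often form conducting sheets when plated later.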